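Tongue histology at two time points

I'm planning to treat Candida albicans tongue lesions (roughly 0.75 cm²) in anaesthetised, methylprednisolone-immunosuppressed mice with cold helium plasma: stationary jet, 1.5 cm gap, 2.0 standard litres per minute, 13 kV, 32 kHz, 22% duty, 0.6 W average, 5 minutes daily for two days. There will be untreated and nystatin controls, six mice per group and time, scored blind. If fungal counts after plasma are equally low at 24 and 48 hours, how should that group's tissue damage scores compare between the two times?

The scores should be similar at the two times, perhaps slightly lower at 48 hours as the epithelium begins to repair. The plasma itself should not make them rise.

Damage in this model comes mainly from hyphal invasion and the accompanying inflammation. If fungal counts are equally low at both times, that source of injury is about equally controlled. One extra day allows only modest healing, especially under methylprednisolone, and six mice per group may not resolve a small improvement.

Holding a jet still over such a small tongue for five minutes does raise the question of burns accumulating with each session. However, helium at 2.0 standard litres per minute carries roughly 0.03 W per degree of warming. Even if the entire 0.6 W heated the gas, it would rise by only about 20 °C, from room temperature to around 40 °C. The actual temperature should be lower, because some power is lost elsewhere and the jet mixes with room air across the 1.5 cm gap. Evaporation and blood flow also cool the moist tongue. A burn within five minutes would need tissue temperatures approaching 50 °C, so heating is not a credible source of extra damage at these settings.

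Expect stable or mildly improving scores, probably below those of untreated mice if their infection persists.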